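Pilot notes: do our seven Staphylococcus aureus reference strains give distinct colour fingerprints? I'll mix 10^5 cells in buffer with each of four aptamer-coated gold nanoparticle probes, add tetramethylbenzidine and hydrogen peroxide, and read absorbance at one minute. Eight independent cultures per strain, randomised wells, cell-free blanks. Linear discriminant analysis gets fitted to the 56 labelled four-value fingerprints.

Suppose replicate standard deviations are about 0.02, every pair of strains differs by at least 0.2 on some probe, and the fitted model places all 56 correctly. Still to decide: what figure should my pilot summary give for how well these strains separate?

Let's start with what makes the colour. We are measuring how quickly TMB is oxidised in each mixture of probe and cells. Aptamer binding could affect that, but so could cell surface material, catalase or differences in inoculum, while scattering from 10^5 cells should be slight. Random variation in these is already in our 0.02 standard deviation, because the cultures are independent and the wells randomised. Consistent biological differences between strains are legitimately part of a fingerprint, although we can't attribute them specifically to aptamer recognition. If the strains were indistinguishable, we would see overlapping clouds, with means differing by roughly 0.01.

Now we should ask whether the model flatters us, since we are scoring it on the same 56 points that trained it. With overlapping clouds, that could lift accuracy well above the one in seven expected by chance. But every pair here is at least 0.2 apart on some probe, which is ten standard deviations. A culture would have to stray about five standard deviations to cross the midpoint, a chance of less than one in a million per comparison for roughly normal noise. We have only four variables and eight cultures per strain, so leaving out one culture will barely move the boundaries. The separation is visible in the raw readings, and overfitting cannot account for it.

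So we can report 100%, or 56 of 56 cultures correctly assigned by the fitted model, alongside the stronger fact that every strain pair differs by at least ten replicate standard deviations on some probe. We should label that as the fit to the pilot data. Leave-one-out validation is quick to add and should also give 56 of 56. These seven reference strains give clearly distinct fingerprints under these conditions.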